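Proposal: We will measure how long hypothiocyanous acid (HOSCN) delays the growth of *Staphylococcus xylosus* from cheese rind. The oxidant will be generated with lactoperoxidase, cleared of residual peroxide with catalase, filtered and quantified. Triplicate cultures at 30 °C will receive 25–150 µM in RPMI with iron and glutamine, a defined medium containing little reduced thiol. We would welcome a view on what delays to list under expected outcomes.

Review: Peroxide carry-over would be the standard objection, but your catalase step answers it.

I am less comfortable with a modest dose range resting on a medium that merely looks unreactive. Removing one known sink for a chemical doesn't guarantee a stronger biological effect. Other constituents may intervene, and nutrition can change what cells withstand. Should that apply to your RPMI cultures, every curve could overlie the control, and you would call the species insensitive when the finding belonged to the conditions.

I suspect you will see little or no delay. *S. aureus* COL tolerates 250 µM in this medium with no notable pause. In LB, supposedly the stronger quencher, it stops for about an hour at 135 µM and two at 250 µM, then recovers. This unexplained behaviour of one strain cannot supply numbers for yours.

Please replace the forecast with a preliminary test. Extend the range to 250 µM, and try that dose in LB and RPMI together, with one HOSCN batch, equal cell densities and volume-matched controls, for at least four hours. If both are unaffected, examine the stock first. If LB alone responds, titrate there, and report each delay together with its medium.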